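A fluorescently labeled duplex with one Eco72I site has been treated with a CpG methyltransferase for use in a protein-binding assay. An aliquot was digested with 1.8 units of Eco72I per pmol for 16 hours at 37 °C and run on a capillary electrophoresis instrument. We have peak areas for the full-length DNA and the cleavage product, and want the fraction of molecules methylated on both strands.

Eco72I product comes from two populations, because a site methylated on just one strand is only partly protected. At this dose and time, unmethylated DNA is completely cut, hemimethylated DNA is roughly half cut with either strand modified, and fully methylated DNA resists.

Call their fractions N, H and F, and let h be the share of hemimethylated DNA cleaved. Product area divided by total area is then approximately

C = N + hH.

The surviving peak represents F + (1 − h)H, so reading it as F overstates complete methylation. Setting first H and then N to zero gives the limits

C ≤ 1 − F ≤ C/h,

with the upper limit capped at one. For h near 0.5, incomplete methylation may be twice the cleavage.

Neither a methyl group beside the scissile bond nor a modest enzyme excess makes h negligible. One half is only a rough gel estimate, so measure it by digesting synthetic unmethylated, top-methylated, bottom-methylated and fully methylated versions alongside your sample. Denaturing capillaries count a nick in the labeled strand as cleavage, so add a native separation if double-strand breaks matter.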